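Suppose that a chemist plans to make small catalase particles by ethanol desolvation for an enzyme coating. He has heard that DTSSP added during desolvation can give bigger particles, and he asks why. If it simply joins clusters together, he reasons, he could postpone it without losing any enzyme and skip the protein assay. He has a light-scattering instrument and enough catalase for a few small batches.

1. Is the cause known?

No. The effect occurs with the M2e protein 4MtG, where DTSSP might bridge clustering proteins or might preserve large particles that would otherwise break up or partly dissolve on resuspension.

2. Can he skip the assay?

No. Dissolution would cost enzyme, and diameter alone would not reveal the loss.

3. What should he do with catalase?

He should compare size and recovery at zero, low and high early doses, fixing the zero-dose batch afterward in buffer and sonicating all alike. If that batch is smallest with acceptable recovery, he should use it.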